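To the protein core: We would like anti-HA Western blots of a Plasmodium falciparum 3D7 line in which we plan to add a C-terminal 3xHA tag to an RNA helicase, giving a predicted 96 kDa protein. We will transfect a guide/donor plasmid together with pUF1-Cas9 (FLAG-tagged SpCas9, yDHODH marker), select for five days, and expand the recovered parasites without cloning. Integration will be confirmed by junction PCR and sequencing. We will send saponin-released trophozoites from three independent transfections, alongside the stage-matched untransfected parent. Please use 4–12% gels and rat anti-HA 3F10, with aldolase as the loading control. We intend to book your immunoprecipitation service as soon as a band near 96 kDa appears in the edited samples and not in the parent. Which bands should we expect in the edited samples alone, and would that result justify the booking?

Your edited samples will differ from the parent in having received two plasmids as well as the tag, so I first need to consider whether anything besides the helicase could carry HA. Some Cas9 constructs do, and a large nuclease can shed fragments near 96 kDa that would be absent from the parent. Yours is FLAG-tagged, however, so 3F10 should not detect it even if the plasmid persists. The yDHODH marker should be invisible too.

The donor plasmid does contain the HA sequence and may linger in an uncloned population. A normal C-terminal donor carries only the end of the gene without its promoter, though, so I would not expect it to make a full-length protein. A chance product of just the right size is unlikely, and your junction PCR and sequencing will independently establish that the tag is in frame at the intended locus.

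Cross-reaction with parasite or residual red cell proteins should appear in the stage-matched parent as well, with aldolase showing whether that lane was comparably loaded. Skipping cloning may leave unedited parasites in each culture, but they would only dilute the signal. The three transfections could therefore differ in band strength while agreeing in position.

I expect one main band specific to the edited samples, near 96 kDa, or about 3 to 4 kDa higher if your prediction leaves out the tag. Charged or repetitive regions can make Plasmodium proteins run somewhat slowly, so a modest offset would not trouble me. There may also be fainter, smaller bands from breakdown products that retain the C terminus. I expect no Cas9 band at around 160 kDa.

With integration confirmed, that result would make me very confident that we are detecting your tagged helicase. It would justify the immunoprecipitation, so go ahead and book when you see it.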